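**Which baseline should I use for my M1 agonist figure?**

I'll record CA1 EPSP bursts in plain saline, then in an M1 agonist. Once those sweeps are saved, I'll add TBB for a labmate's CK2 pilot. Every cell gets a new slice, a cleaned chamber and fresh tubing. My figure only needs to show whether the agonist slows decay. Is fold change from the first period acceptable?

Yes. The trouble with TBB comes when it is present during the baseline, because it lengthens EPSPs unaided and fold change then hides that. Experience is mixed across labs, so people who pretreat should test their raw decay against a vehicle group.

Your TBB arrives after both measurements are finished, so it cannot affect either. Keep the membrane potential comparable, leave the TBB sweeps out, and plot each cell's agonist decay divided by its saline decay, with a confidence interval for the group.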